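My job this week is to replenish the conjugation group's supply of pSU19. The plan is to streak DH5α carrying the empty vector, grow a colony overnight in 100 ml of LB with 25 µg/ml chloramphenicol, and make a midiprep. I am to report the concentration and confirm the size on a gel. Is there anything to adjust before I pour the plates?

Seeing pSU19 and chloramphenicol together makes me think of IS10. That host element can settle upstream of cat and lengthen the backbone by 1.3 kb, even at 25 µg/ml. But which plasmids does that happen to? It affects pSU and pSW constructs with paired oriTs or with the K136T or K275A versions of trwB. If I were growing one of those, I would use 10 µg/ml from the first plate and inspect the backbone.

This tube has nothing cloned in it. Susceptibility depends on the construct, and empty pSU19 appears to hold its size in everyday use. Whatever the group later clones into it has no bearing on this culture, so I have no reason to alter the dose.

For 100 ml of broth, I need 100 µl of our 25 mg/ml stock. I will purify the DNA, measure its concentration, and linearize a sample for the requested gel, expecting one band at 2.3 kb. The plates and the flask both get the normal 25 µg/ml.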